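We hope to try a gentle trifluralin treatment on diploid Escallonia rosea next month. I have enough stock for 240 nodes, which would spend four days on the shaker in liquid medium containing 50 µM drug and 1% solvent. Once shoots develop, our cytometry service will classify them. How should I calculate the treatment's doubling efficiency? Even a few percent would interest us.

Give half of those nodes no trifluralin. E. rosea can produce a few tetraploid and mixoploid shoots after shaking in medium with solvent alone. Dividing polyploids by shoots tested could therefore hand you your few percent even if the drug did nothing.

Allocate the nodes by lottery and spread each half over several jars. Both halves get 1% solvent, four days on the same shaker and the same regrowth conditions. Shaken nodes can die in large numbers, so add more if you doubt that about 60 controls will survive.

Send the service one shoot from every survivor. For tetraploids, subtract the control percentage from the treated percentage and put a 95% confidence interval on that difference, using a method suited to small counts, such as Newcombe's. Repeat for mixoploids. The origin of drug-free polyploids is unsettled, but this comparison allows for handling, stock and regrowth alike.

If the interval lies clearly above zero, quote the difference as your efficiency. If it includes zero, give both yields and state that the experiment leaves trifluralin's contribution unresolved.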